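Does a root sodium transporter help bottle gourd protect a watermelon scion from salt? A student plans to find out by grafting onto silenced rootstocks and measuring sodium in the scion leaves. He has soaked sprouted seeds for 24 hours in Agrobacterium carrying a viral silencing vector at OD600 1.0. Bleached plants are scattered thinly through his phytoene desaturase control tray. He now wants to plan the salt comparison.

Silencing after a long seed soak often peaks well below the bacterial density used for leaves.

**1. Why could grafting this batch give a misleading answer?**

At OD600 1.0, most rootstocks may be unsilenced, which would dilute any real effect on scion sodium. In bottle gourd, lowering the density to about 0.4 can yield several times as many silenced plants.

**2. How should he prepare the replacements?**

He should suspend the bacteria in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone at OD600 0.4. Stock volume is final volume × 0.4 / stock OD600, so 50 mL requires 10 mL of a stock reading 2.0. He then soaks germinated seeds for one day and sows them. Vacuum and additives can wait, because soaking alone may be enough.

**3. What must he verify before applying salt?**

Because support for 0.4 is narrow, he should compare replicate batches from 0.2 to 1.0, with matched empty-vector controls, for usable silenced seedlings per seed. He also needs root RT-qPCR at grafting age, since bleaching frequency does not show knockdown strength.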